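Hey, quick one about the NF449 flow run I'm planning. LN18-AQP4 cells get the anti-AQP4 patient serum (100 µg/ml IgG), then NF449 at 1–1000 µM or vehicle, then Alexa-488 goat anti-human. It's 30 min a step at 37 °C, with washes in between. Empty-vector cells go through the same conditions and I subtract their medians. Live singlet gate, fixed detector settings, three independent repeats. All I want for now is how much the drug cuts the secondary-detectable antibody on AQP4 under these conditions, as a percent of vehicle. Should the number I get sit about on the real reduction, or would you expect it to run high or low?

Let's follow an antibody through the run. It binds AQP4, sits through a wash and 30 minutes of drug or vehicle, then gets washed again and meets the secondary. At 37 °C, some antibody will dissociate or be internalised along the way. Vehicle cells spend the same time warm, though, so a shared fractional loss cancels in our ratio. If NF449 speeds that loss, we count it as a real fall in secondary-detectable antibody, which is what you asked for.

Meanwhile, other serum IgG may stick to the cells, and a highly charged compound like NF449 could change that sticking. Our empty-vector cells see the same serum and dose, so subtracting their matched medians removes this, along with any shared autofluorescence shift. We would need a substantial background change unique to the AQP4 line to be misled. As a rough illustration, if background is a tenth of the specific signal, even a 30% mismatch moves us only three percentage points. Free serum is also gone before the drug arrives, and free drug is gone before the Alexa-488 arrives, leaving little opportunity for drug sequestration or dye quenching.

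So we should expect the number to sit about on the real reduction, with no built-in lean high or low. At each dose, we take the AQP4 median minus its matched empty-vector median, divide by the same difference for vehicle, and multiply by 100. That gives the percent remaining, and 100 minus that is the cut.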